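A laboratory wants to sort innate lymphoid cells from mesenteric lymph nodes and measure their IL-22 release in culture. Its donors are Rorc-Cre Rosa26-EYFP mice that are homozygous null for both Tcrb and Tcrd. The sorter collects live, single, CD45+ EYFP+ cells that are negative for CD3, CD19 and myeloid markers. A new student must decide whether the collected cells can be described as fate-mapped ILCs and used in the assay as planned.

Question 1. Under what conditions does a sort like this collect many of the wrong cells?

Answer. It does so when the donors have T cells. Their plentiful αβ T cells are reporter-positive, and those with little surface CD3 and receptor can make up half or more of the supposed ILCs. Because they retain CD5, the remedy is to exclude CD5+ cells, ideally in a channel of their own.

Question 2. Does that concern apply to these donors?

Answer. It does not. Losing Tcrb prevents mature αβ T cells from developing, and losing Tcrd does the same for γδ T cells. These lymph nodes therefore hold no mature T cells that could enter the gate or contribute IL-22, and CD5 exclusion is unnecessary.

Question 3. What should the student do next?

Answer. She should sort with the current panel, run the routine post-sort purity check and plate equal cell numbers for the assay. She can describe the cells as fate-mapped ILCs, remembering that EYFP alone does not show which still express RORγt.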